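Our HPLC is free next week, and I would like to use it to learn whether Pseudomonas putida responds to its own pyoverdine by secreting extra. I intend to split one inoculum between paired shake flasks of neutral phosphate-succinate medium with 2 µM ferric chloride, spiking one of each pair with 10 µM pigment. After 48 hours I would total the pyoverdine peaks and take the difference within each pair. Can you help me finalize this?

Your peak areas will sum the spike, the synthesis it prompts, and whatever synthesis the medium prompts. Ferric chloride at 2 µM induces so much production that unspiked cultures finish above spiked ones, concealing the stimulation from any detector. Fresh ferrous sulfate at that dose leaves background production negligible. This is established for strain GB-1 in your medium, so allow for it in yours.

Keep the ferric pairs for comparison, and add three pairs with freshly dissolved 2 µM FeSO4. Convert areas to concentrations, deduct the spike, and calculate induction from those ferrous pairs.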